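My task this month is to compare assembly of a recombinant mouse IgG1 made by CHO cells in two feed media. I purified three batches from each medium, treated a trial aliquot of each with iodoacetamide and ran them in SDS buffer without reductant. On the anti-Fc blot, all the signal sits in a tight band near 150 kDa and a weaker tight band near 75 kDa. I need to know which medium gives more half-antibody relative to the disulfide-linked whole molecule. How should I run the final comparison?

Most people would start with an ordinary nonreducing gel and densitometry, and that is the right choice for your antibody.

The time to reconsider is when reductant-free samples smear and lose signal from the smaller species. The C-terminal fragment of the p75 receptor can behave this way, probably by aggregating, and its transmembrane disulfide tolerates the 1% β-mercaptoethanol that clears the smear. Your signal is entirely in two tight bands, so that reason for adding reductant is absent. Antibody hinge disulfides are also exposed and readily reduced, so even a low dose could generate the very fragments you want to measure.

1. Take fresh aliquots from all six batches and bring them to the same protein concentration.
2. Add freshly dissolved iodoacetamide to 10 mM and leave the tubes in the dark for about 15 minutes. This limits disulfide shuffling by free thiols during denaturation.
3. Mix with SDS sample buffer containing no reducing agent. Heat all tubes together at 70 °C for 10 minutes, since prolonged boiling can produce fragments.
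4. Load equal amounts on a gradient gel, alternating the two media. Include a dilution series of one batch to establish the linear range for both bands.
5. Run a fully reduced aliquot on another gel or several lanes away. With anti-Fc detection, both species should give way to heavy chain near 50 kDa.
6. Transfer and probe as before, then capture an image with no saturated pixels.
7. Subtract background and divide the 75 kDa signal by the 150 kDa signal for each batch. Compare the media using batches as your replicates.
8. Document the buffer and heating conditions with the results.

A consistently higher ratio points to more half-antibody in that medium. Because large and small species transfer with different efficiencies, use the numbers to rank the feeds without treating them as exact molar proportions.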